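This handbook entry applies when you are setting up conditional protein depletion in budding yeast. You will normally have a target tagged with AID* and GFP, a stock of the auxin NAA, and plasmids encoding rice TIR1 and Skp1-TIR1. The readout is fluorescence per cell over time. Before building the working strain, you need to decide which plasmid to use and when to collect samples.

A quick choice of Skp1-TIR1 as the "stronger" receptor can leave protein present in samples labelled depleted. Despite the assembly argument and its success in fission yeast, the fusion can be slower and less leaky in S. cerevisiae.

1. Set your deadline and tolerable baseline loss. Plain TIR1 may clear nuclear targets in roughly twenty minutes but remove about a third beforehand. The fusion largely preserves the baseline but needs two to three hours.
2. Express each receptor from the same medium-strength promoter, because strong expression promotes leak.
3. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor). Use identically tagged strains, because tags alter signal.
4. Add 1 mM NAA in early log phase and follow F(t)/F(0). Treat the receptor-free strain too, since NAA itself can lower fluorescence.
5. Sample nuclear targets every few minutes at first, and cytosolic targets for several hours, because they clear more slowly.
6. Keep the least leaky design that meets your deadline. These estimates rest on limited reporter evidence, so let your own curves decide.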